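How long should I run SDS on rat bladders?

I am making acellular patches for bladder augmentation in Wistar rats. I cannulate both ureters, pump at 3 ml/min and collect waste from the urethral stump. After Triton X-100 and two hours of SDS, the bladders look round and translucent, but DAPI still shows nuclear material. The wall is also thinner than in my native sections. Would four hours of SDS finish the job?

Best answer: Leave the SDS time alone and cut off the apex. A round bladder is holding fluid because the urethra drains too slowly. Although stretching seems as if it should help detergent penetrate, expect two to three times more residual DNA than with open drainage, plus a thinner wall and the loss of half or more of the collagen and glycosaminoglycans. More SDS in a filled bladder removes little extra DNA and strips more matrix. Pressure damage and DNA settling out of pooled fluid are the suspected causes, though neither is confirmed.

Keep pumping through both ureters at 3 ml/min, and clear or widen the apical opening whenever fluid collects. Run 1% Triton X-100 for 6 hours, deionized water for 1 hour, 1% SDS for 2 hours and deionized water for 24 hours.

The evidence is limited, so compare your first patches with native tissue for DNA, DAPI staining, collagen, glycosaminoglycans and thickness. Apply the 50 ng/mg DNA limit to dry weight, and test an extract for cytotoxicity before using them.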